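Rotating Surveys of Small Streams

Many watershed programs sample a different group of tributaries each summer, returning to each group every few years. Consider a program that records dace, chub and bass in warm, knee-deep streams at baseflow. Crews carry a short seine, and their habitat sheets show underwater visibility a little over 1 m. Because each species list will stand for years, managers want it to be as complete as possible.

Such streams should be snorkeled. For minnows and bass that swim in the open, snorkeling often produces double or triple the detections of a short seine, and it keeps an advantage near 1 m visibility. Cloudiness handicaps netting too, whereas added depth benefits only the snorkeler.

Confirm that horizontal visibility exceeds 1 m, then snorkel 100 to 200 m upstream at about 2 m per minute, at least twice per season. Reserve capture for murkier or very shallow water, or when identification needs specimens. Few species have been evaluated, so check others by snorkeling and then seining the same reaches.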